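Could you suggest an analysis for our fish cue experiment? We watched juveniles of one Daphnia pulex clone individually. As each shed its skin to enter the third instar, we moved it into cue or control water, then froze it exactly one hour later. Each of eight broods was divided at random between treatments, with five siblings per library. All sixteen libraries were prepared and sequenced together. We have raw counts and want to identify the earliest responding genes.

A standard paired analysis suits this experiment. Daphnia comparisons can go wrong when animals are collected by age, especially late in an instar, because one treatment may be nearer to molting and molt genes then pass for cue responses. You started each animal's clock at its own observed molt and froze it an hour later. Both groups are therefore freshly postmolt, with no earlier exposure that could have set one behind. You have no need to sort them into sub-stages or adjust for phase.

1. Check read depth, mapping rates and sample labels. Remove a library only for a clear technical failure.

2. Filter out barely expressed genes, for example by requiring at least ten counts in at least eight libraries.

3. Load the raw counts into DESeq2, with brood and treatment as factors and control water as the reference level. Let it estimate size factors to account for sequencing depth.

4. Inspect a principal component plot of variance-stabilized counts for swaps and outliers. Libraries from the same brood may sit together, which is expected.

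5. Fit `~ brood + treatment` to the raw counts. The brood term lets you compare exposed animals with their own siblings, removing variation they share through their mother.

6. Test the treatment coefficient with the usual Wald test, and call genes at a Benjamini-Hochberg adjusted p-value below 0.05.

7. Shrink the log fold changes for ranking. Plot the leading genes brood by brood to confirm that no single pair drives a result.

8. Report fold changes and adjusted p-values for all tested genes, and use those genes as the background for any enrichment analysis.

You can read the resulting list, including any cuticle genes, as the response of newly molted third-instar juveniles to one hour of fish cue.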